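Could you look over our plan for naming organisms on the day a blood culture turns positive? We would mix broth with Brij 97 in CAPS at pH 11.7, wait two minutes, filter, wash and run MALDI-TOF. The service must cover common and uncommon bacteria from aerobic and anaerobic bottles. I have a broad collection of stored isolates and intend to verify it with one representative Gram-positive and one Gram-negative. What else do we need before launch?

Verify every important species individually, because wall type does not reliably predict tolerance of this buffer. Staphylococcus aureus usually performs well, yet thick-walled Cutibacterium acnes can fail completely. Escherichia coli usually works, yet Neisseria meningitidis often fails. The reported explanation is that susceptible cells lyse and are lost through the filter.

Start by listing the species you cannot afford to miss and confirming that their colonies identify, which excludes database gaps. Seed each into bottles containing blood and run your exact preparation in duplicate, including E. coli as the positive control.

For any repeated failure, split a blood-free suspension equally between buffer and saline, wait two minutes and filter both. Compare spectra, then divide the microscopic count retained after buffer by that retained after saline. If only the buffer portion fails, validate gentler chemistry or identify that species from colonies. Stronger extraction cannot restore lost material.

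Experience elsewhere is mixed and the mechanism is unconfirmed, so let your own results set the service's scope. Keep subculturing every bottle.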